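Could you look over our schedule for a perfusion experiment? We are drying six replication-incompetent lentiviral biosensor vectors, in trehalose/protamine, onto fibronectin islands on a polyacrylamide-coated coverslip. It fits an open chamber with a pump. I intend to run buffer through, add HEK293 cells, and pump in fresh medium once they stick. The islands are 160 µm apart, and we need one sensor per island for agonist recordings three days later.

Your two early pump runs amount to rinses, and each can increase mixing between islands. Undisturbed vector seems to remain largely on its spot, transducing the cells that settle there. Flow may carry it, or barely attached cells bearing it, across those narrow gaps.

Leave the pump disconnected for seeding. Hold the coverslip on ice and use it on the day of printing. Gently pipette cells in complete medium onto the dry print, aiming for about 40% confluence. Let the chamber stand for 30 minutes at room temperature, then carry it smoothly to 37 °C and 5% CO₂ without replacing the liquid. Stray cells need no flushing because the polyacrylamide keeps them from growing between islands. Connect the pump on recording day, since established arrays tolerate perfusion.

This advice rests on limited qualitative evidence, and the mechanism is untested. To check it in your chamber, include vector-free islands and divide their fluorescent cell count by their total cell count. Adopt a flush only if it lowers that fraction relative to unflushed coverslips printed alongside.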